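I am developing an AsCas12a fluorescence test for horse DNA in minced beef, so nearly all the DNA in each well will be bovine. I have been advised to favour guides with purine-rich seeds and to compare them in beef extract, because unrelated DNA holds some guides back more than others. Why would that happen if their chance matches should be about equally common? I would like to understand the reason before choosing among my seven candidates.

Why guides differ is unsettled, but the effect is clear. With AsCas12a used without preassembly, synthetic random DNA slows some guides severalfold more than others, even when chance matches should be equally frequent. Purine-rich seeds, meaning the first eight spacer bases, generally suffer least, and the leader in buffer can lose its lead.

Decoy DNA inhibits when it carries both a protospacer adjacent motif and a seed match, while neither alone does much. Seed composition may alter how long the enzyme stays at such sites or how quickly it engages the real target. Alternatively, background may hinder guide loading, in which case preassembly could reduce a good seed's advantage.

Ranking under your own conditions works under any of these explanations. For bovine genomic DNA, use purine-rich, low-GC seeds as an untested starting preference. Spike equal amounts of horse target into horse-free beef DNA at your working concentration, assemble as usual and run triplicates with no-target controls. Subtract the controls and find when each trace passes half its maximum. Adopt the guide that gets there first in beef DNA.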